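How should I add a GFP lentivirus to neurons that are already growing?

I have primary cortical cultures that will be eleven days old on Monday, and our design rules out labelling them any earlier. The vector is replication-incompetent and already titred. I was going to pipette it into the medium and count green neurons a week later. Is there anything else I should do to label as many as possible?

Add hyaluronidase with the vector. By that age, neurons have built a hyaluronan-rich matrix that appears to obstruct the particles, so vector alone misses cells you could have labelled.

Dissolve bovine testicular hyaluronidase that day at 90 U/mL in complete medium. Add it warm as one-third of the final volume, giving 30 U/mL, then add vector. Leave both on for at least 48 hours. Expect better coverage without detectable extra death, but don't go higher, since 100 U/mL can harm cultures. Evidence is limited, so check labelling and survival against enzyme-free wells.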